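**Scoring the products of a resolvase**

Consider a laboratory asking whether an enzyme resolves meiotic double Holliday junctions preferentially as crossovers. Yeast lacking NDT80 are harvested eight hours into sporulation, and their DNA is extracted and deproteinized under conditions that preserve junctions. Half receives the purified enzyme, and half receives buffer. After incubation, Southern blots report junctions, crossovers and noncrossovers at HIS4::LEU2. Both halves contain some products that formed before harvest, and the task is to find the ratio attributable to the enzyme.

The buffer sample is the correct background. Express crossovers (CO) and noncrossovers (NCO) as percentages of lane signal, then calculate (CO with enzyme − CO with buffer) / (NCO with enzyme − NCO with buffer). Unbiased cleavage gives a value near one. Confirm that junctions disappear as products appear and that the enzyme does not degrade linear DNA.

The same arithmetic can mislead when a nuclease is induced inside living ndt80Δ cells. These continue to break their chromosomes, and the enzyme probably intercepts young intermediates that would have become NCOs anyway. Subtracting the control then removes too many NCOs, so new breaks must be stopped before induction.

Here the enzyme acts on deproteinized DNA. Neither tube can initiate recombination or carry out cellular repair, and the products inherited from the cells are identical in both. No additional shutoff is needed.

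Repeat the measurement with independent preparations. It describes cleavage of naked DNA at one hotspot, and the enzyme may behave differently on junctions bound by chromosomal proteins.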